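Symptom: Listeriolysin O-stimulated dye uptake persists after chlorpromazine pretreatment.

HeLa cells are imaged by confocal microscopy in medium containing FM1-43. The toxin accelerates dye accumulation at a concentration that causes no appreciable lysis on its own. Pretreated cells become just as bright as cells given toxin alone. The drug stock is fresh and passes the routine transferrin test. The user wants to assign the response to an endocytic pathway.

A quick verdict of "clathrin-independent" could mistake injured cells for cells using another route. A concentration that is sublytic for toxin alone may cease to be so once an inhibitor is present. Leakage or repair-related uptake might then mask a block, and the routine transferrin test would miss both. Support for this interaction is limited to chlorpromazine with pneumolysin in glia, and the mechanism is unproven, so treat it here as a possibility to test.

Diagnosis: Measure damage under the combined treatment before changing anything else. Set up vehicle, inhibitor-only, toxin-only and combination dishes at the original toxin concentration and at several much lower ones. For each, record propidium iodide-positive nuclei as a fraction of all cells during the uptake window. Use sister dishes if the dyes cannot be separated optically.

Correction: Work through these steps in order.

1. Select concentrations with measurable stimulation, less than about 5% permeabilization, and no increase in damage from the inhibitor. Establish them in your own HeLa cultures, because hemolytic units transfer poorly between cell types.

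2. Where the inhibitor sensitizes cells, reduce the toxin and compare at matched cytotoxicity. Replace the inhibitor if no suitable concentration remains.

3. Express every trace as F(t)/F(0). Divide the toxin trace by the vehicle trace and the combination trace by the inhibitor-only trace. Compare the resulting curve areas within each session.

4. Confirm drug activity, then repeat with unrelated perturbations such as dynasore. Check damage for each one, including buffer changes, since removing calcium can also increase lysis.

Interpretation: Concentrations at which inhibition is lost as damage rises cannot identify a route. If the combination demonstrably adds no damage, this problem does not explain the negative result. Independence is credible once several validated perturbations fail across concentrations in intact cells. Apply that conclusion to the dye only, and test toxin entry separately.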